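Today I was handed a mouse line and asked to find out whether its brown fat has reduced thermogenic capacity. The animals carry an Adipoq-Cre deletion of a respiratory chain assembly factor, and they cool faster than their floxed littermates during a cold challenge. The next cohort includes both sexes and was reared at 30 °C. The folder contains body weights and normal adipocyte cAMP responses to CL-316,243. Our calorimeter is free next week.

Most people would start by measuring the CL response under pentobarbital, which removes movement and handling noise. I would distrust that choice in mice with body-wide sympathetic impairment, because anesthesia probably limits their oxygen delivery and can make competent fat look defective. This deletion is restricted to adipocytes, however, leaving the sympathetic nerves, heart, and lungs untargeted. The cAMP results also tell me that β3 receptors and Gs signaling work. I will use the usual anesthetized assay.

I will weigh the mice, alternate genotypes through the day, and give everyone the same pentobarbital dose per kilogram. With the chamber at 33 °C, I will record a steady baseline, inject CL at 1 mg/kg subcutaneously, and average the plateau over a common window while anesthesia remains stable. Subtracting baseline gives induced energy expenditure (EE).

Then I will fit `induced EE ~ genotype * sex + body mass` and compare genotypes within each sex. A smaller response will support reduced capacity. Tissue respiration, depot weight, UCP1, and respiratory chain proteins will show how brown fat contributes.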